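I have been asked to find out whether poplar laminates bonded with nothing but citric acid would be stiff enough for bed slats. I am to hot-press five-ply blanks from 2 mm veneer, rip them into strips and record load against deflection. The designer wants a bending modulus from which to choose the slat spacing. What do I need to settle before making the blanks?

My modulus will mislead the designer if the plies separate. I would instinctively coat both mating surfaces, but equally treated poplar faces delaminate severely, while treated against untreated bonds well. That failure is only briefly documented, and whether placement or total acid causes it is unknown, so I won't rely on two half coats. I'll check trial blanks for delamination and dry shear before bending anything. Each joint will get about 134 g/m² of 50% solution on one face, with the opposing face left bare.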